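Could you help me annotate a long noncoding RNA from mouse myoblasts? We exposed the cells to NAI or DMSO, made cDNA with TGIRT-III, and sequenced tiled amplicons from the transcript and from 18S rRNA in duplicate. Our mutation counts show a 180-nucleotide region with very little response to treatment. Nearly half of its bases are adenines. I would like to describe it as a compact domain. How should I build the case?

First find out whether the region stays quiet without its adenines. With NAI and TGIRT-III, adenine can show the smallest rise in mutations of any base, despite its strong response in other SHAPE protocols. A shared normalization could turn your region's composition into an apparent domain.

1. Retain positions with at least 1,000 reads in both NAI and DMSO samples, and subtract the DMSO rate from the NAI rate.
2. For each replicate, divide the mean unnormalized increase at adenine by the mean at the other bases. The evidence for a deficit is narrow, so you need your own estimate.
3. Examine accessible, unpaired positions in 18S. If adenines lag there too, suspect the assay.
4. If paired and unpaired 18S adenines still separate, try normalizing each base separately. Otherwise, leave adenines without folding constraints. Keep either change only if it improves agreement with the known 18S structure.
5. Compare 50-nucleotide windows inside and outside your region, with and without adenines.

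A compact domain is credible if the region's cytosines, guanines and uracils are also unusually unreactive.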